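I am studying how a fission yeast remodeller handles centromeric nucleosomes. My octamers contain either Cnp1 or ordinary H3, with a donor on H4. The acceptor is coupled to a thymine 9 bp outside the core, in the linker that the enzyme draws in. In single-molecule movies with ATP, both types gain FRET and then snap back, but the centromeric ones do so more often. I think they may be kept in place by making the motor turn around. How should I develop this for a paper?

Your acceptor is only 9 bp from the core on the entry side, so even modest sliding carries it into tightly wrapped DNA. It may hinder that passage, making each snap a failed attempt, and your two octamers need not tolerate it equally. I would work in this order.

1. Find out whether the label impairs remodelling, since your interpretation depends most on this. For each octamer, assemble your present construct, an unlabelled one and an exit-labelled one with identical linkers. Run matched sliding reactions on a native gel and stain the DNA. Compare where the products migrate and their share of the total nucleosome intensity.
2. Measure what binding contributes. Film each nucleosome type alone, with enzyme, with enzyme plus a non-hydrolysable analogue, and with enzyme plus ATP. An enzyme without fuel can give roughly half the gain and just as much resetting. Compare peaks and reset frequencies within a single donor labelling class, discard blinks and bleaching, and ascribe only the excess to hydrolysis.
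3. Look closely at the snaps. Repeated, sudden returns to the initial value suggest DNA slipping back more than DNA moving on past the donor.
4. Match the claim to the outcome. If the entry label reduces sliding, say that DNA is pulled inward and that the resets may be abortive events caused by the dye. They would not establish turning or processivity. Until you have the controls, mention both label interference and binding.
5. Compare productive steps using an exit-side acceptor. Retain a long entry linker, because a very short one may prevent movement beyond what binding gives.
6. Try another dye or attachment, and ask whether gel sliding improves as resets decline. Simply shifting the dye outward will not settle it, as both blockage and onward travel predict a similar peak after a longer wait.

Support for obstruction rests on one enzyme and label position, a steric cause is unproven, and other groups' findings are mixed. Your own checks must decide. If labelled particles slide normally and the snaps need ATP, reversal remains a candidate, alongside passage beyond the donor.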